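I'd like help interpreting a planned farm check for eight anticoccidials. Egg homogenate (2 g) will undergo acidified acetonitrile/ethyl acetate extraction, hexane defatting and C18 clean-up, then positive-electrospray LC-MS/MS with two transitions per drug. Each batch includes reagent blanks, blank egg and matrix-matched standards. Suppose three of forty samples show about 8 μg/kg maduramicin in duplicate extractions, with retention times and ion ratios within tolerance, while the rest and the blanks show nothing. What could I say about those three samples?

LC-MS/MS identifies a compound by requiring several things to agree: its retention time, its precursor mass, two fragment ions and the ratio between them. Maduramicin is a large polyether ionophore, with a precursor above m/z 900. Egg lipids can occur in that range, but to imitate it one would have to survive clean-up, co-elute and give both fragments in the right proportion.

Your controls make that very unlikely. A normal egg constituent should also appear in the blank egg and the other 37 samples, while a reagent contaminant should appear in the reagent blanks. Sporadic contamination during preparation would hardly pick out the same three samples at the same level in duplicate extractions. Matrix-matched standards also account for the egg's effect on ionisation.

You can report that those three samples contain maduramicin, confirmed by LC-MS/MS, at about 8 μg/kg, and that it was not detected in the other 37. Compare that concentration, with its measurement uncertainty, against your jurisdiction's limit for eggs, and trace the flocks' feed, since carry-over from medicated broiler feed is a common source.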